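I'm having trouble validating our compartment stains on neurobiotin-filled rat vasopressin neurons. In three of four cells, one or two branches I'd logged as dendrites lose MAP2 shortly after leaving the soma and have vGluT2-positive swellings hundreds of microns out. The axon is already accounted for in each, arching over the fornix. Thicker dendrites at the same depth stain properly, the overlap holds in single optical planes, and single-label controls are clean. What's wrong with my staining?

Probably nothing is wrong with your staining. Those branches look like axons, and magnocellular vasopressin neurons can send out several axon-like processes. Losing MAP2 near the soma and carrying distant vGluT2-positive swellings is what you'd expect of an axon from these neurons, which express vGluT2. Your controls deal with penetration, projection overlap and bleed-through, and finding one axon over the fornix doesn't exclude another.

The likeliest arrangement is an additional axon arising from the soma or a short dendritic stem. Magnocellular axons often emerge from dendrites, which would explain the initial MAP2. The main alternative is a tracing jump onto another filled cell's axon, particularly as neurobiotin can pass between coupled cells. Look for a faint second soma, though tracer can enter a neighbor's process without labeling its soma, and follow each origin through closely spaced planes with a high-NA objective. Less likely, these are thin dendrites with little MAP2, contacted by vGluT2 terminals too close to resolve. Deconvolved orthogonal views should show whether the signal lies within the fill, with expansion or electron microscopy as the fallback.

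The most useful next stain is ankyrin-G together with MAP2, using the known axon as your internal comparison. An initial segment where MAP2 fades would be strong evidence for a second axon. Its absence means little if the known axon also lacks one. Add an axonal neurofilament marker such as SMI-312, and synaptophysin for the swellings. Vasopressin or neurophysin won't settle it, because the dendrites contain plenty too.

For now, relabel these branches as axon-like and keep them out of your dendritic measurements. Record where each starts, where MAP2 ends and where it heads, since a separate axon to a central target would be a finding worth pursuing. If one vanishes at a myelinated tract, look farther along, because label can reappear. Three of four cells is too few for a frequency, so revisit your earlier fills and add more, one cell per slice, following every process to its end and classifying it by the same criteria. Count independent origins, collaterals and short beaded processes separately, since beading alone doesn't identify an axon.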